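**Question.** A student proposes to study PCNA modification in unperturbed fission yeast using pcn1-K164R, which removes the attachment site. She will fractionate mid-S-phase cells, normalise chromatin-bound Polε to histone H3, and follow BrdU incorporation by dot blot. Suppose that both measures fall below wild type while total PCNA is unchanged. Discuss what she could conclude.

**Model answer.** One amino acid change is being treated as the removal of one function. Because a protein's activities rely on the same structure, several may suffer together, even at normal abundance. In an acid-sensing channel, for example, mutations that abolish a drug's effect also shift its drug-free responses, so apparent evidence of a binding site may reflect faulty gating.

Here, any harm to PCNA as a sliding clamp would be added to modification's account, suggesting falsely that modification holds Polε on DNA and sets the overall pace.

She can say that the allele impairs replication and is probably hypomorphic, meaning partly functional. She cannot infer a role for modification. Cells lacking the ubiquitin ligase Rad18 can progress almost normally, and neither they nor cells lacking the SUMO ligase Pli1 need lose bound Polε.

As published findings differ, she should test both deletions and rad18Δ K164R, treating defects confined to K164R strains as allele effects. For ubiquitylation itself, she should examine rad18Δ for delayed late-replicating regions, diminished chromatin-bound PCNA and excess single-stranded gaps.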